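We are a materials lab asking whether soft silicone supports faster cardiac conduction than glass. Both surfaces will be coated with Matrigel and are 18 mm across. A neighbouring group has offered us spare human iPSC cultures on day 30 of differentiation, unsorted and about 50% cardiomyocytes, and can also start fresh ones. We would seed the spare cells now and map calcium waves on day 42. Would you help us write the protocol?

Those spare cells would be 30 days old when you dissociate them. Past roughly day 20, unsorted cardiomyocytes tend to settle into poorly connected clusters, and twelve days of recovery is unlikely to fix that. Patchy conduction could then hide or imitate an effect of your silicone. Ask for a fresh batch and proceed as follows.

1. Seed both surfaces on the same day, between days 12 and 18, once the cultures beat in coordination. This choice matters most, and day 15 gives you some slack.
2. Lift the cells with about 5 minutes of TrypLE at 37°C, and plate them on the Matrigel in RPMI/B27 containing 10 µM Y-27632. Leave some sister wells undissociated.
3. Keep the sheets on their test surfaces until day 42. Conduction needs about a week to return, so never map sooner than 10 days after seeding.
4. Pace at 60 and 100 bpm, looking for 1:1 capture and continuous wavefronts. Some faults only appear at the faster rate.
5. At 100 bpm, take calcium traces from two equal regions at least 10 mm apart along the wave's path, align their first peaks and correlate them. Treat 0.8 or above as uniform, but calibrate against your controls because noise also reduces the score.
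6. Compare velocity and maximum capture rate with the sister wells on day 42.
7. Plot amplitude pixel by pixel, and check for connected, branching pathways instead of islands. Good connexin 43 staining cannot replace these functional checks.

The timing comes from limited work with Wnt-modulation cultures, and may shift with your line or surface. Check it by seeding on days 14, 18 and 24 and mapping all three on day 42.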